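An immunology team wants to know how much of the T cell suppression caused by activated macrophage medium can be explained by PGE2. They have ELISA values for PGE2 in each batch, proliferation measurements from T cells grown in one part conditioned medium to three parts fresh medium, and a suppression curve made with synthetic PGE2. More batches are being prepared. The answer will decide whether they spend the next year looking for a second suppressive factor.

Let S(C) be the suppression produced by synthetic PGE2 at concentration C. If conditioned medium contains concentration P, then PGE2 alone predicts S(P/4) after dilution. The decision therefore rests on knowing P absolutely.

Macrophages make PGE2 alongside other cyclooxygenase products, and any that bind the antibody add to the ELISA reading. That reading is P + B, where B is an unknown contribution. Unless the curve has plateaued, a substantial B exaggerates the predicted suppression and could hide a second factor. Dilution shrinks both terms together, and cyclooxygenase inhibitors suppress both, so neither reveals B.

Finding P requires separating the lipids and accounting for losses, which isotope-dilution liquid chromatography with tandem mass spectrometry does.

1. Remove cells and immediately snap-freeze the medium in paired aliquots.
2. Add 2 ng of deuterated PGE2-d4 per 1 mL. Subsequent losses affect both forms equally and cancel in their ratio.
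3. Extract successively with acidified isopropanol and hexane, with hexane, and with chloroform and methanol. Combine and dry the organic phases, then redissolve in 100 µL methanol.
4. Resolve the extract on C18, monitoring negative ions at m/z 351.2→271.1 for PGE2 and 355.2→275.1 for the label. PGD2 gives the same transition as PGE2, so verify their separation with authentic standards.
5. Require at least seven points per peak and a signal-to-noise ratio of at least five. Check medium blanks and known spikes.
6. Translate the PGE2/PGE2-d4 area ratio into nanograms using a concurrent standard curve. Then P in nM equals 2.84 × nanograms ÷ original milliliters.

Now compare S(P/4) with the observed suppression. A shortfall beyond experimental error suggests that PGE2 alone is insufficient.

B may be negligible in some systems, since laboratories report mixed results and cross-reactivity remains the probable rather than proven cause. Divide each paired ELISA value by P, in the same units, and look for ratios near one before relying on the kit.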